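This method is for measuring partial block of sensory currents within single mouse vomeronasal neurons, by whole-cell voltage clamp in acute slices. The usual stimulus, 1:100 urine, gives very little current to work with: about 3 pA at −70 mV, so a 20% block amounts to less than 1 pA. In responsive apical neurons, 10 nM 17β-estradiol 3,17-disulfate (E1050) evokes several hundred picoamperes, roughly 200 times more. This holds at room temperature with high-chloride internals, in adult mice lacking one or both copies of the type 3 InsP3 receptor gene. The reason for the gap is unknown.

To get a large current, apply 10 nM E1050 to apical neurons held at −70 mV. One suitable internal contains (in mM) 140 KCl or CsCl, 1 EGTA, 10 Hepes, 2 Mg-ATP and 1 Na-GTP, at pH 7.1 and 290 mOsm. Focal 5 s pulses are a reasonable starting point. Allow time for screening, as E1050 responders may be scarcer than urine responders, which make up about 40% of neurons.

Measuring block also requires a repeatable current, so check this before collecting an inhibition curve. In your own mice and internal, give apical neurons vehicle and then about five pulses of E1050, initially 4 min apart, noting the hit rate, amplitude, rundown and trial-to-trial coefficient of variation (CV). With n independent pulses per condition and no drift, the standard error of a small fractional block is roughly CV × √(2/n), which should be below about 0.07 to resolve a 20% block.

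If the responses are large and stable, E1050 is the first stimulus to try with your inhibitor. Amplitudes differ between cells by hundreds of picoamperes, so normalize each cell to its own control. Calculate block as 1 − I(drug)/I(control), and confirm recovery on washout.

For wild-type or other mice, use the same recipe and let the check set the amplitude you plan around. Keep the high-chloride internal unless your question requires otherwise, and repeat the check before committing to a different internal or ligand.

Urine remains the appropriate stimulus when the question concerns urine responses or needs neurons from both layers, and it is the fallback if E1050 responses prove too scarce or fade. In that case, hold at −100 mV, where urine currents are about five times larger, and average repeated pulses. When any neuron type will do, start with 10 nM E1050 on apical neurons at −70 mV, and add the inhibitor once the control response holds steady.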